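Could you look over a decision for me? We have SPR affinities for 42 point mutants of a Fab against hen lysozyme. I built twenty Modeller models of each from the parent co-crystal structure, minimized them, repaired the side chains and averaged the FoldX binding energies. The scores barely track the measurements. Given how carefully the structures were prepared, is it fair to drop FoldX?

Each of your numbers arose in two stages: Modeller placed the atoms, and FoldX scored them. Either could be at fault. Averaging preserves errors that all models share, repair leaves the backbone untouched, and minimization only adjusts structures locally.

Rebuild every mutant and the parent with Rosetta, twenty models each, keeping the template, minimization and repair identical. Correlate both sets of mean scores with ΔG = RT ln Kd, and bootstrap over mutants to compare them. Changing builders can as much as double the correlation, though the evidence is narrow, so let this comparison decide.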